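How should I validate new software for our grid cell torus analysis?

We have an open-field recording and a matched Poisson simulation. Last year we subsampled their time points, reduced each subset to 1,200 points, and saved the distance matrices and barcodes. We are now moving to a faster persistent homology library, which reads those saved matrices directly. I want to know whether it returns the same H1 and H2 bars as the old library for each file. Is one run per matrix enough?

Give both libraries exactly the same matrix and settings, then compare their barcodes file by file. One run each is enough for an exact, deterministic calculation.

Match the coefficient field, maximum dimension and filtration cutoff, and turn off any approximations. Check whether both programs report distances or radii, since that can introduce a factor of two. Then calculate the bottleneck distance between old and new barcodes, separately for H1 and H2. It should be zero apart from rounding. If it is larger, look first at how each program treats bars that survive to the cutoff.

Time point selection would matter if you were asking whether the recording or the simulation has the better torus. Recordings look best in their most active vectors, whereas plain Poisson models look best in random ones, so that question calls for both rules and an oscillating control. Your libraries, however, read identical saved matrices. Whatever selection did to a matrix is the same on both sides and cannot create a disagreement. Go ahead with the files you have.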